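A relative measurement inherits the behaviour of its reference. In MRI of liver iron, scaling liver brightness to nearby muscle is meant to remove scanner variation. On a steady instrument it can add scatter instead, possibly because muscle's own signal is weak and unsteady under fast pulsing.

References can also shift systematically. A leaf peroxide sensor is zeroed with a reducing chemical, which in some redox-altered plants oxidises it, probably by eliciting peroxide. Readings taken from that raised zero come out too low.

**Worked case**

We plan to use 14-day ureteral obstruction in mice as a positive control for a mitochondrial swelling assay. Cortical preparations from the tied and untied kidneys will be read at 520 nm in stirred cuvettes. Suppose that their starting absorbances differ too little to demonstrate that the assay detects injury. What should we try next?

The negative control shares an animal with the positive one, and whatever affects both vanishes on comparison. The untied kidney, overworked and exposed to the same blood, may be a displaced zero like the sensor's. More replicates would help with scatter like the muscle's, but cannot correct this, and a sound assay might be abandoned.

At 14 days, mitochondria from the untied kidney can themselves be substantially impaired, so both absorbances may be low. Before altering the assay, run a new cohort with concurrent sham-operated mice. Prepare all three kidney groups together at equal protein concentration and compare absolute starting absorbances. If the change is bilateral, both sides should fall below sham.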